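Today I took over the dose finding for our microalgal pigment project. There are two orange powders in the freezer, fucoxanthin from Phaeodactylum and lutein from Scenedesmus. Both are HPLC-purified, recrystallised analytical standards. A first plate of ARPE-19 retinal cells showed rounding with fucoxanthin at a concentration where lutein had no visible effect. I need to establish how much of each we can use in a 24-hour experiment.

The natural first move is to dissolve each powder and dilute until the cells stay healthy, and I see no reason to do otherwise. I would hesitate if these were dried whole algae. Those carry residues from their growth medium, which can make a crude extract seem far more toxic unless the biomass is washed before it is broken. But my powders have been through chromatography and recrystallisation, which left both the biomass and its medium behind. Washing has nothing to offer, so I will run the usual titration.

1. I will weigh each standard under dim light, dissolve it in DMSO and check that no crystals remain. Single-use aliquots will go into the freezer, protected from light.

2. I will seed the cells evenly and grow them to the density planned for the main experiment.

3. I will make a broad dilution series in complete medium, holding DMSO at 0.1% throughout. Any concentration that precipitates will be excluded, because I would not know the dissolved dose.

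4. Each dose will go into triplicate wells, alongside untreated cells, a DMSO control and a detergent-killed control. Cell-free wells containing pigment will show whether the colour contributes to the reading.

5. After the full 24 hours, I will inspect the cells, replace the medium and measure viability relative to the DMSO control.

6. I will repeat with twofold steps around any threshold, using independent passages. If lutein does no harm up to its solubility limit, I will report the highest concentration tested without claiming a toxic threshold.

7. I will choose about half of each highest tolerated concentration and confirm that the cells remain viable there.

If fucoxanthin still causes damage at lower concentrations, I will take that at face value: under these conditions, the cells tolerate it less well than lutein.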